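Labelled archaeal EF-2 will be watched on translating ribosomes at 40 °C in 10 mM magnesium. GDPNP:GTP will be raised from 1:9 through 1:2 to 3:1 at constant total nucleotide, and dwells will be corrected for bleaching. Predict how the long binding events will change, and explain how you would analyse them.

Both a cleavable and an uncleavable ligand remain available while the enzyme is stalled. If its site can exchange them faster than the blocked enzyme departs, their proportion controls the exit as well as the entry, since each recapture of the uncleavable ligand restarts the wait.

Long EF-2 events should therefore become more common, and may also lengthen. Assuming one lifetime could underestimate the stalls at 3:1.

Ribosome-bound bacterial EF-G shows both changes, with severalfold longer stalls, probably because it escapes by replacing GDPNP with GTP in place. The archaeal factor might have a faster exit, so only its own titration can decide. Add a GTP-only control, and fit two exponentials at each ratio without sharing the slow lifetime. If the slow fraction alone increases, the data fit departure with analog still bound. If the lifetime increases too, exchange is supported, and each value must be stated with its ratio.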